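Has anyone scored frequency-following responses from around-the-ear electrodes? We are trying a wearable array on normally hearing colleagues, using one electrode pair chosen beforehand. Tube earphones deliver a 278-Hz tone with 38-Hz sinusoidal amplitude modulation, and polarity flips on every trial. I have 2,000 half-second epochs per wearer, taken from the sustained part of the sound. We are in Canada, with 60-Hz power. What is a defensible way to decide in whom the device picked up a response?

Test 316 Hz as well as 278 Hz, and accept a response at either. Modulating your carrier creates sidebands at 278 ± 38 Hz, and following either one is also following the tone. Some normal listeners have a detectable sideband without a detectable carrier, possibly because neural sources partly cancel. If you looked only at 278 Hz, you could blame the device for missing a response it had recorded.

The lower sideband, 240 Hz, is unusable because it is four times your line frequency. Commit to the other two targets now, for all wearers, and keep the 38-Hz envelope response in its own analysis.

Next, make a time-domain average for each polarity and take their difference. Adding them would remove the sidebands along with the carrier. Run an FFT on the half second with no zero padding. It holds exactly 139 and 158 cycles of your targets.

For each target, calculate its power divided by the average power in the nearest 20 usable bins. Pass over line harmonics such as 300 Hz and other response frequencies, including multiples of 38 Hz. If the local noise floor is flat, chance ratios follow F(2, 40). Two tests at 0.025 each give a threshold of 4.05, and one ratio above it is enough.

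Then do two controls. Put batches of 2,000 silent epochs through the entire procedure to see how often it fires by chance. Also play the stimulus with the tubes pinched shut. Your electrodes may pick up the transducers, and that artifact would include sidebands too.

Report which frequencies passed for each wearer. Where neither did, look at the noise floor and the number of retained epochs, then label the result "not detected" without inferring a hearing problem.

Expect a modest gain at most. Support for its size is sparse, so repeat the sideband-only sessions to see how well they reproduce on your array.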